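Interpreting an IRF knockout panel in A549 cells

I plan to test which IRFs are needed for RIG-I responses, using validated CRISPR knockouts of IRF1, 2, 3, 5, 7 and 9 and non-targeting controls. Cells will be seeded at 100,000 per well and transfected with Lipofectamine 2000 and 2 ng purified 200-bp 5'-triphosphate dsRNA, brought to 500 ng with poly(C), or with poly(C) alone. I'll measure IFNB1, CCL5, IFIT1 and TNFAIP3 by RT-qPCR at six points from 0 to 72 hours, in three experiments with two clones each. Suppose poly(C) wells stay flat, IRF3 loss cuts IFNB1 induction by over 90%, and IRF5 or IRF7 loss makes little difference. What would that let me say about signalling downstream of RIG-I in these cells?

First we need to know whether the response really comes through RIG-I. Lipid and bulk RNA could cause stress or induce genes, but the poly(C) wells receive the same reagent and RNA mass and stay flat, so that explanation falls away.

That control doesn't cover sensors specific to double-stranded RNA. However, 2 ng of a 200-bp triphosphate duplex strongly favours RIG-I. MDA5 prefers much longer duplexes, A549 cells have weak TLR3 responses, and PKR or OAS activation is unlikely to generate this IFNB1 induction independently. Another sensor would have to supply much of the signal to change our reading, which is improbable here.

Could we be missing a late role for IRF7? It starts low and is induced by interferon, but sampling through 72 hours gives it time to show a substantial contribution.

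So we can say that RIG-I-driven IFNB1 induction in these A549 cells depends mainly on IRF3, while IRF5 and IRF7 are individually dispensable and cannot replace it. That leaves room for minor or redundant roles, and for different requirements in primed or immune cells. We should judge the other genes separately, particularly TNFAIP3, which is mainly an NF-κB target.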